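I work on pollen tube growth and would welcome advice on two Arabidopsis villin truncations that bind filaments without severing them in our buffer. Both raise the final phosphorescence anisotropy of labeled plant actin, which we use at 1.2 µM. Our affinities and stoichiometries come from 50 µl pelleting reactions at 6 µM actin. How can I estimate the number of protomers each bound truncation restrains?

Spend your next actin preparation on binding curves at 1.2 µM. Kd and Bmax from concentrated actin can hold for one truncation yet fail for its relative, even with depletion properly included. Overstating occupancy twofold would roughly halve the number you want. Whether villin behaves this way is untested as far as I know, and comparing old predictions with new curves will tell you.

Scale the reactions to 250 µl, and copy the optical samples' label, stabilizer, buffer and temperature. Take both truncations through every concentration you titrated. Only these pellets should supply v, the bound molecules per protomer.

Next, turn the initial and final anisotropies into angles with θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))]. Fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 belongs to bare actin. Report the maximal restriction, θ0 − θsat, separately from n, the approximate number of protomers restrained. Call the effect cooperative only if the curve clearly beats a line.

Finally, check for bundles by turbidity and by FRET between separately labeled filaments, with 20 mM MgCl2 as a positive control. FRET alone can miss loose ones.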